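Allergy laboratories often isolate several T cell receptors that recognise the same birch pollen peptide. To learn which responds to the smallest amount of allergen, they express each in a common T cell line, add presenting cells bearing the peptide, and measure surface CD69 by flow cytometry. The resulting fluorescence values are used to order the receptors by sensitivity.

Such cultures should be harvested after about 4 hours. During overnight incubation CD69 approaches its maximum, and receptors an order of magnitude apart in early sensitivity may become indistinguishable at a dose that initially separated them.

Titrate the peptide, and express sensitivity differences as the weaker receptor's dose divided by the stronger receptor's dose for an equal early response. Because the recommended interval is provisional, test 2, 4, 6 and 20 hours in each new system, selecting a time when the strongest response exceeds background but has not plateaued. Reserve overnight culture for establishing whether a receptor responds at all.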